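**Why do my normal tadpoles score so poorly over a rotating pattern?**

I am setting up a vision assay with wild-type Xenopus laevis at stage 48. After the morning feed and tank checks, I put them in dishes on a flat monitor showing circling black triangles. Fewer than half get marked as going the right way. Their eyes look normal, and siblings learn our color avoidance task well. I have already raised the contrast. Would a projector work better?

Before buying anything, try withholding food for about a day. You are testing just after a meal, when tadpoles often hang motionless, and your score depends on movement as well as sight:

Fraction following = fraction scorable × fraction of scorable animals following.

If only half were scorable and nine in ten of those followed, you would record 45% from animals that see well. Discarding the idle ones would just leave you with a small sample. Here is the full procedure.

1. Let every group finish its last meal 24 hours before the test, then move them into clean medium. They are filter feeders and will go on eating whatever is suspended.
2. Give no more food until the test is over. That includes the morning feed.
3. Put three to five tadpoles in a 15 cm dish without food. Run the triangles near the rim at about 18 degrees per second, roughly their swimming speed.
4. At 15 minutes, mark each as clockwise, counterclockwise or other, meaning still, crossing the center or colliding.
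5. Reverse the rotation, wait 15 minutes and score again. Average the two fractions that followed.
6. Feed them straight away.

Include blind controls if you have them. Expect a clear majority of sighted animals to follow, and somewhat under half of blind ones to match the pattern by chance. If your score stays low, count the still animals and search for leftover food first.

Keep feeding directly before and throughout your avoidance task, since hunger prevents learning there. If you reuse these animals, a day or two of ordinary meals in between is sensible, though untested.

These feeding rules come from bench experience, so the size of the improvement and the ideal fast are unknown. Start with a few dishes and confirm that most animals swim and stay healthy. If you rear above 16°C, they may become hungry sooner.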